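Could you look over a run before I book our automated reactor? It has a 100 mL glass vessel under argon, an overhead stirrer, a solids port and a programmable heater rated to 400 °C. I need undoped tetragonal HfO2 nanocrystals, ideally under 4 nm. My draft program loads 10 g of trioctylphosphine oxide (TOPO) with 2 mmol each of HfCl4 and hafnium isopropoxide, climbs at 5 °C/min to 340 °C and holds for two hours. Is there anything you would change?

Yes, change when the hafnium goes in. Your program should give monoclinic rods, probably because crystals nucleate between 200 and 340 °C, where they tend to grow along one axis. Automated heating still takes the mixture through that range, and no ramp rate is known to be fast enough.

Program the reactor to heat only the degassed TOPO. Given your size target, set 390 °C, provided the seals tolerate it. Addition at either 340 or 390 °C gives tetragonal dots, but the hotter setting makes them slightly smaller.

Meanwhile, blend 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct in a glovebox, and seal the powder in a vessel that fits your port. Once the liquid reaches temperature, stir hard and deliver the whole charge against flowing argon. Use a shield and vent into a hood, since flammable, corrosive vapors can surge out.

Try a two-hour hold, cool to about 80 °C and wash with acetone. Because your reactor differs from a flask, log the temperature during addition and confirm the phase by diffraction.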